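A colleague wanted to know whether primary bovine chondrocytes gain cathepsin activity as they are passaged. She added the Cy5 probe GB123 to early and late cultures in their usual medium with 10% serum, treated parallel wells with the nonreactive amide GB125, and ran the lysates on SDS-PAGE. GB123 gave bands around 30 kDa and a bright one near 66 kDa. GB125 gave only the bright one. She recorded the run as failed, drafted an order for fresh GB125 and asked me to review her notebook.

The telling detail is that the probes went into medium containing serum, and the shared band runs where albumin does. Non-quenched Cy5 probes of this family label albumin without using their warhead, and the signal survives SDS-PAGE. She had assumed that a denaturing gel must leave the amide lane empty. In fact, her pattern is the expected one, and it gives no reason by itself to replace the stock. Contamination with active probe would tend to light up the cathepsin bands too.

What her run lacks is an inhibitor control. The amide tests whether labeling needs the warhead, while the inhibitor tests whether it needs protease activity. I recommended the following repeat.

1. Pretreat cultures from each passage for one hour with 50 µM JPM-OEt or 0.1% DMSO.
2. Add GB123 or GB125 at 1 µM for four hours under both pretreatments, and include wells with vehicle alone.
3. Wash and lyse all wells alike, load equal protein and scan the entire gel.
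4. Confirm that vehicle alone is essentially blank. Expect strong albumin with both probes, with or without inhibitor.
5. Accept a band at roughly 24–35 kDa only if the inhibitor suppresses it and GB125 does not label it. Investigate any amide signal in that range first.
6. Compare passages using each accepted band separately. Whole-lane totals include albumin, so a difference in serum carryover could pass for a difference in activity.

If the upper band interferes, the quenched probe GB119 should label it only weakly, but it mainly reports cathepsin L and may miss B.

The evidence for this behavior is qualitative and narrow, and why the association survives the gel is unknown. She can check the band's origin by running probe incubated in complete medium without cells. That is a sensible though unvalidated test, and a matching band would point to serum.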